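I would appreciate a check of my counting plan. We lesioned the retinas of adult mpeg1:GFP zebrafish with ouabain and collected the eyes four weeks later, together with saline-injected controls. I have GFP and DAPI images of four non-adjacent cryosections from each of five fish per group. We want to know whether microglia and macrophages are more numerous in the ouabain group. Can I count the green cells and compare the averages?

Yes, go ahead and count the green cells. An mpeg1 reporter can miss many apparent macrophages in the first one to three days after a destructive lesion, which is when L-plastin counts become necessary. Your eyes were collected at four weeks, and mpeg1:GFP overlaps fully with L-plastin by about two weeks, so that concern does not apply.

Count intact nuclei surrounded by GFP-positive cytoplasm, using the same retinal layers throughout. Express the counts per 100 µm of retinal length, average the four sections for each fish, and compare groups with fish as the replicates.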